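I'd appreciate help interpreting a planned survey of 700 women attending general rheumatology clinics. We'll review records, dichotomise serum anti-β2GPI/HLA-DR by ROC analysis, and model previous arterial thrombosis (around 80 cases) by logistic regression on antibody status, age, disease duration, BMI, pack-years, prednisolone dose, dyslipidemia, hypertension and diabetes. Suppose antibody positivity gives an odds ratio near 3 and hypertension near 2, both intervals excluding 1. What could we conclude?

Logistic regression estimates each coefficient from the variation in that predictor which the others do not explain. The antibody odds ratio therefore compares positive and negative women who are otherwise alike on your covariates. When predictors overlap heavily, little separate variation remains, and the model shows this through large standard errors and wide intervals.

Age, BMI, hypertension, diabetes and prednisolone dose do tend to go together, so it is natural to ask whether the model can separate them. Serious trouble would require the other variables to explain roughly 80% or more of a predictor's variance, giving a variance inflation factor of 5 or above. Clinical variables like these usually correlate modestly, with factors of roughly 1 to 2, which enlarge standard errors by about 40% at most. Overlap among the covariates also does not destabilise the antibody estimate unless antibody status is itself closely predicted by them, which is unlikely. Above all, your intervals already include the cost of any overlap, and both still exclude 1. Collinearity does not change the reading.

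You could conclude that antibody positivity and hypertension are each associated with previous arterial thrombosis, independently of one another and of the other modelled factors. Antibody-positive women have about three times the odds of such a history, and hypertensive women about twice the odds. Those point estimates alone do not establish that the antibody is the stronger factor, and if the ROC cut-off is chosen against thrombosis in these same women, its odds ratio will be somewhat optimistic.

A suitable statement would be: "Among women attending rheumatology clinics, anti-β2GPI/HLA-DR positivity was associated with approximately threefold higher adjusted odds of previous arterial thrombosis." Give the interval and the cut-off alongside it.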